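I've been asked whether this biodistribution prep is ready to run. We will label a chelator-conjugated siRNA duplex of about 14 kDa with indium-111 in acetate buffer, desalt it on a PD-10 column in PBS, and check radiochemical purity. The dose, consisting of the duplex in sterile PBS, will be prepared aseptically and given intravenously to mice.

There is a cleanup just before injection, so could it change what we inject? With siRNA/polycation nanoparticles, this very column and buffer can generate micron-scale aggregates that may lodge in lung, probably because resin contact and feeble repulsion let the particles stick together.

But that concerns a suspension of assembled particles, and we have no polycation to assemble any. A bare duplex is a highly soluble polyanion, at home in PBS. At 14 kDa it is also well above the column's roughly 5 kDa exclusion limit, making this textbook desalting.

I'll approve it as written. We'll equilibrate with 25 mL PBS, pool the early radioactive peak, confirm purity and draw the doses.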